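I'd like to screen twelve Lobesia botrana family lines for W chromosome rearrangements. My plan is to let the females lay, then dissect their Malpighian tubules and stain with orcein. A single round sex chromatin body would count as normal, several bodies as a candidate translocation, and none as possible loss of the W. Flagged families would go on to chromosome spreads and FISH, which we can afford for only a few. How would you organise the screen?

Move the screen to the third-instar offspring. In ordinary adult L. botrana females, the W body splits into several smaller bodies, so your rule would flag normal families and use up the FISH budget on them. Fifth instars won't solve this. Their large nuclei have a tiny body, and some show none even when well stained, which you could mistake for W loss. Third instars give you the single clear body that your comparison needs.

1. Collect eggs separately from each mother and keep the families apart. Rear a reference line with a normal karyotype under the same conditions, and save siblings from every family for breeding and chromosome work.

2. Sample several larvae per family at the third instar, allowing for about half being male. Keep the stage the same throughout, or an age difference could pass for a family difference.

3. Establish sex independently of the body, for example from the gonads. A larva with no body is of interest only if you know it is female. Leave any whose sex you cannot establish out of that judgement.

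4. Dissect the tubules, fix briefly in Carnoy, and stain with 1.5% lactic acetic orcein. Put independently sexed third-instar males and females from the reference line in every batch.

5. Code the slides and score the oval, lower-ploidy nuclei as having one body, several or none. Accept a batch when reference females show one clear body and reference males lack it.

6. Flag families whose females repeatedly depart from the reference females, and repeat the preparation on more siblings. An unusual body makes a family a candidate, and the chromosome work establishes whether it carries a rearrangement. A normal body does not exclude every rearrangement.

Use the adults for egg laying, and spend the FISH budget on families whose third-instar daughters are reproducibly unusual.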